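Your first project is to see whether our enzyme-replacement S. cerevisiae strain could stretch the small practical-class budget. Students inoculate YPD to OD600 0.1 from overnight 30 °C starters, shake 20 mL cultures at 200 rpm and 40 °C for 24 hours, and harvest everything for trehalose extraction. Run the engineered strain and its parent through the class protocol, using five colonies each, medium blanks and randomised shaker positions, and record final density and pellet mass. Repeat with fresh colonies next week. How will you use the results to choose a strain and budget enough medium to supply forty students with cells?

Forty students at 20 mL each need 800 mL of YPD. Inoculating that to OD 0.1 from starters near OD 8 takes only about 10 mL, although individual 2 mL starters would use 80 mL. With blanks and spares, I am near 1.2 litres, or 60 grams of powder, which is a small expense. Since each student harvests a whole flask, a strain that grows better saves nothing unless it prevents failures or lets us reduce the volume, and even halving the cultures saves just 20 grams.

Failure is plausible because 40 °C is near the growth limit of many laboratory strains, where one degree can change yield considerably. Randomised positions and a second week should expose that variation. Evaporation of perhaps a millilitre would inflate density by only about 5 percent and leave pellet mass alone, so it should not mislead me.

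How many cells does a student need? Even a poor culture at OD 1 holds roughly 8 mg of dry yeast. At 5 to 10 percent trehalose, which is reasonable under heat stress, that gives 400 to 800 micrograms, against tens of micrograms for a typical assay. Both strains will probably clear that comfortably. However, I have not been told what the replaced enzyme does, and trehalose content can vary severalfold, so I risk choosing a heavier pellet that gives a weaker signal.

I will run the comparison as written and put the resulting extracts through the class trehalose assay. I will keep the parent if its weakest cultures give a manageable pellet and a clear reading in both weeks, and switch only if the engineered strain meets that standard where the parent fails. For either strain I will budget 1.2 litres, and report that any worthwhile saving would come from avoiding repeated practicals.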